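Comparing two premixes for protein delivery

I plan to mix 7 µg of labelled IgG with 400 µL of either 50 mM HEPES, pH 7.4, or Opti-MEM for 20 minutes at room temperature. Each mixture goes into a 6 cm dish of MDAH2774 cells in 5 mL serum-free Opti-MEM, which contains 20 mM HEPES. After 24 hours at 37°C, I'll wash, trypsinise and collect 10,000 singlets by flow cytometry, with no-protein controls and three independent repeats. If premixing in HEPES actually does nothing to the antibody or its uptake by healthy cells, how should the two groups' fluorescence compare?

Let's follow the antibody, starting with 7 µg in the tube. Some can stay on the plastic, perhaps more in plain HEPES, since Opti-MEM contains a little competing protein. A few square centimetres of wetted wall holding a few tenths of a microgram each gives us a rough ceiling of 1 µg. The difference between premixes should be smaller, so we might see a shift of several percent, but nothing like twofold. Low-binding tubes would reduce it further.

Next, both doses enter 5.4 mL, giving about 1.3 µg/mL. Could the extra HEPES injure cells and let antibody leak in? We have 100 µmol from the medium plus 20 from the premix, making about 22 mM against 20 mM in the control. Both are ordinary culture concentrations, and the medium is diluted by only about 7%. Injury would need a much larger change, so we can dismiss it.

From here, both groups follow the same route. Most antibody stays in the medium or on the dish and is discarded. A little is endocytosed, then recycled or degraded, with some dye retained. Washing and trypsin remove much of the surface material, and the cytometer measures what remains per cell. None of these steps should favour either premix.

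We should therefore expect essentially the same fluorescence in both groups, with overlapping histograms and a ratio of background-subtracted medians near one. Both will probably sit modestly above the no-protein controls through ordinary endocytosis. A large, reproducible HEPES advantage would argue against the premix doing nothing.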